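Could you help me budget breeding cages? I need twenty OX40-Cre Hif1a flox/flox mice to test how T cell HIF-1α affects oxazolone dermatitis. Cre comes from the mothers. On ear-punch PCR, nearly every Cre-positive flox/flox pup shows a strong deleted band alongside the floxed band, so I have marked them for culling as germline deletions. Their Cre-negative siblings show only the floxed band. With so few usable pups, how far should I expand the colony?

An ear punch mixes dermis and cartilage with epidermis, where OX40-Cre recombines extensively even in healthy mice. Both bands are therefore expected, although this pattern is inferred from reporter imaging. Postpone culling and test sorted B cells. If they lack the deleted band, keep the mice.

Then budget for donors and hosts, because intact animals must be treated as combined T cell and keratinocyte knockouts. Transplant mutant or Cre-positive Hif1a wild-type marrow into irradiated, congenically marked, Cre-negative recipients. Wait eight to twelve weeks and confirm chimerism before applying oxazolone.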